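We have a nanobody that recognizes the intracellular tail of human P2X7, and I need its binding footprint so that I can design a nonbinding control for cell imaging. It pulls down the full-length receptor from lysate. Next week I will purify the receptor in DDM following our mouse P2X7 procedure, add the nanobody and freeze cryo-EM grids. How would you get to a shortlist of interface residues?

First change the extraction to 40 mM DDM plus roughly 17 mM cholesteryl hemisuccinate (CHS), about double the 8 mM used for mouse. Human P2X7 given too little CHS yields maps with sound extracellular and transmembrane regions but a weak or missing tail, so your epitope could be invisible however well the nanobody binds. This dose is empirical and may not be ideal. Image some receptor alone and verify by 3D classification that the cytoplasmic domains are present. Then collect on the complex and choose contact residues from the class with a resolved tail.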